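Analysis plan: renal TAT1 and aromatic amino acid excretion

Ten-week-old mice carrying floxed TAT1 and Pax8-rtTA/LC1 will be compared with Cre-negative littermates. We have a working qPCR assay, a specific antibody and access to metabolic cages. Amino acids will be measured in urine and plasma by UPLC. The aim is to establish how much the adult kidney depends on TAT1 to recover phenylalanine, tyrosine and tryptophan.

The primary endpoint will be excretion on days 35–36. Sampling as soon as mRNA falls could understate the defect, since persistent tubular cells may hold functional transporter for several more weeks.

All mice will drink 2 mg/mL doxycycline in 2% sucrose during days 0–10 and 28–30. On day 28, each genotype will be divided between isocaloric 18% and 40% casein, with induction age matched. The heavier load can reveal losses that reserve capacity otherwise prevents. Cage habituation will occupy days 32–34, with food available for 16 hours from lights-off.

Plasma and kidneys will be taken after urine collection. Cortex and medulla will be blotted as separate membrane fractions, because pooling can hide slower cortical loss. Interpretation requires about 90% cortical depletion, calculated as one minus the knockout-to-control ratio of normalized signal.

We will compare genotypes within each diet across the entire urinary panel, even if plasma is unchanged. As the timing is extrapolated from LAT4, pilot mice will be blotted at weeks two, four and five, and a later cage booking will be held.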